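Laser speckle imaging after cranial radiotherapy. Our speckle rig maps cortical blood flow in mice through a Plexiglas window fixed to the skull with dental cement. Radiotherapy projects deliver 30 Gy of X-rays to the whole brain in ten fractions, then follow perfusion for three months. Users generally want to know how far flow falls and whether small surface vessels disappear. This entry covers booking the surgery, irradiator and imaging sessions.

1. Finish irradiation before implanting. X-rays can degrade an installed window's clarity, distorting flow estimates and hiding vessels.
2. Replace pretreatment imaging with a randomized, age-matched, unirradiated cohort. Neither baselines nor shams correct for window damage, because neither involves an irradiated window.
3. Implant both cohorts once scalp and weight permit, and image them together, so window ages match.
4. Log reflectance and vessel sharpness each session to catch optical drift.

Evidence for this damage is thin. If baselines are essential, first verify that irradiated and sham windows stay equally clear in living mice throughout follow-up.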